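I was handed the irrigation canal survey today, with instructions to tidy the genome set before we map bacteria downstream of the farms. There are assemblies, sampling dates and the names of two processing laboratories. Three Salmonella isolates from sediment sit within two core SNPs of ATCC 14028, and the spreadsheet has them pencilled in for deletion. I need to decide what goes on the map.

Descendants of this control strain live outside laboratories and can be indistinguishable from stocks across the core genome. So I cannot delete these on distance, or assume that they share a source.

I need both laboratories' records of which controls were handled when. I'll check for engineered markers, which would indicate laboratory origin, and newly acquired natural plasmids or prophages, which would suggest time outside. Probably I'll find neither and be no wiser. I'll also verify where related isolates were collected and send fresh sediment elsewhere. Until then, all three stay, labelled as unresolved.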